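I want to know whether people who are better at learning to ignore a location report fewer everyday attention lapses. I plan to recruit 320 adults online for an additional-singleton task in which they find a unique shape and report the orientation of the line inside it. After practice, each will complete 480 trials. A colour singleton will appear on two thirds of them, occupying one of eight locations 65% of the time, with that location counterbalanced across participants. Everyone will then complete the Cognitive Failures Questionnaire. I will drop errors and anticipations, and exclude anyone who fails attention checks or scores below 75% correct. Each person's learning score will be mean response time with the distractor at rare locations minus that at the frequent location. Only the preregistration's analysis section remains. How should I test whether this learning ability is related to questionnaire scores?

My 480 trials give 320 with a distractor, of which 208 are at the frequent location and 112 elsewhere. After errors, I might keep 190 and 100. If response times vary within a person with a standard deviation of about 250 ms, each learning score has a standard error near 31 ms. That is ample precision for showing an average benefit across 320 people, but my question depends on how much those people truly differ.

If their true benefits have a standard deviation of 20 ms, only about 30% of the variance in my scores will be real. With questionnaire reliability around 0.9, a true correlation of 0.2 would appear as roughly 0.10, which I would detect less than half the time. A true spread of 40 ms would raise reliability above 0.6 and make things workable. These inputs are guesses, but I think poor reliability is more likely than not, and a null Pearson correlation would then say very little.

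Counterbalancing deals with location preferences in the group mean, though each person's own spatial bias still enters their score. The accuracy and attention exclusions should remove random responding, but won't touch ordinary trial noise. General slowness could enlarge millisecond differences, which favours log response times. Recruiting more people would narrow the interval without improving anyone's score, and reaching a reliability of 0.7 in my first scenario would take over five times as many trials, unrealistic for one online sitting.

So far I have made no use of the 160 trials without a distractor. Do they tell me anything about what the score means? Compared with rare-location trials, they show how strongly the singleton captures each person's attention. Someone who is barely captured has almost nothing to suppress, however well they learn. My score may therefore partly rank people by distractibility, which could itself predict everyday lapses. Taking logs would not remove that risk, because equally fast people can differ in capture.

I will preregister a joint hierarchical model of questionnaire scores and log response times in the absent, rare and frequent conditions, with correlated participant effects. From each posterior draw, I will calculate the correlation between suppression and lapses, and the partial correlation controlling for capture. A claim about learning will require the adjusted association to hold, including after bivariate outliers are removed by a prespecified rule. If adjustment removes it, learning and distractibility remain indistinguishable. Given the trial noise, I will report split-half reliability too, so that a null from an unreliable score is read as inconclusive.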